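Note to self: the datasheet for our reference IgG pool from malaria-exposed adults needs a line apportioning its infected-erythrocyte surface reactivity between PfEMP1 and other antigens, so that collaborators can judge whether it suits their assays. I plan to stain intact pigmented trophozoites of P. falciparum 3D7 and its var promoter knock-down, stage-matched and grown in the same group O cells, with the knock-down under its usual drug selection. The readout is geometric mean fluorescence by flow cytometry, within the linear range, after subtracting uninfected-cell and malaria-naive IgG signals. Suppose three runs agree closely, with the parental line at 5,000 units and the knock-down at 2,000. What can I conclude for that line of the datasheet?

The signal falls from 5,000 to 2,000 units, a loss of 60%. It is tempting to write 60% PfEMP1 and 40% other antigens, so I need to work out whether both halves follow.

The measurement itself looks sound. Stage matching limits differences in antigen display, shared group O cells remove donor differences, and the subtractions cover ordinary background binding. Readings are within the linear range, and three close runs make noise an unlikely explanation. Drug selection could alter the parasites somewhat, but it maintains the silencing, and matched trophozoites give me little reason to blame it for such a large drop.

The harder question is what remains on the knock-down. The selected promoter suppresses endogenous var expression, but the genes are still intact, and some PfEMP1 may still reach the surface. A pool from exposed adults could bind that remainder well. The 2,000 units could therefore include residual PfEMP1 alongside RIFIN, STEVOR or altered host proteins. Repeating the experiment cannot separate these, because a consistent leak would reproduce just as closely.

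The difference matters. If a fifth of the PfEMP1 signal survived, its true share would be 75%, and if two fifths survived, it could account for everything. A collaborator choosing this pool for its supposed 40% reactivity to other antigens might find very little. The figure also depends on which variants our 3D7 culture expresses.

I will write: "Surface IgG binding to 3D7 trophozoite-infected erythrocytes was 60% lower after var promoter knock-down in three runs, indicating that most reactivity against this line depends on PfEMP1. The remaining signal may include residual PfEMP1 and does not establish reactivity to other antigens." I am confident in the reduction and fairly sure that 60% is a minimum for the PfEMP1 share, provided other surface antigens are unchanged. Before assigning any number to those antigens, I would require a comparison line shown to lack surface PfEMP1.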